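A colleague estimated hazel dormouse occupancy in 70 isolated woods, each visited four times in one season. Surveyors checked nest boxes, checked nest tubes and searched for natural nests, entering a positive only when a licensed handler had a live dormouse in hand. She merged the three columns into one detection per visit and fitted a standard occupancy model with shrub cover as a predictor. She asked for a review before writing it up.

Merging evidence causes trouble when an empty site can produce a record, as when an abandoned nest is judged fresh or a sound carries across a boundary. Each sign then needs its own true and false detection rates, anchored by observations graded as certain. Here, however, every positive was a live animal held within the wood. All the records are already unambiguous, leaving no false detection rate to estimate. Her merged histories and standard model are appropriate, and the repeat visits account for missed animals. She can write it up after the usual fit checks.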